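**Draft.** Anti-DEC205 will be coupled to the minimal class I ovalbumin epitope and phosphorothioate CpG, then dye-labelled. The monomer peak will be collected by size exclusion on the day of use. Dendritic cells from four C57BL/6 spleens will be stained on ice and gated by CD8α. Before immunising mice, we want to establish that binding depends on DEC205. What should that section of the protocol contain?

**Comments.** Aggregation is the customary worry, but freshly isolated monomer addresses it.

More important is that one recognition molecule carries several exposed additions. Each can create contacts for which the carrier gets the credit. Similarly, mCherry can help a protein fragment cluster at bacterial poles, probably because the fluorescent tag associates with itself.

Here the uncredited helpers are peptide and CpG, so bright cells would overstate receptor targeting. The minimal epitope binds dendritic cells even on ice, including those lacking DEC205, and CpG supplies another route that survives receptor blockade. Separate them as follows.

1. Titrate cargo-free antibody, conjugate and a similarly loaded isotype conjugate over 0.3–120 nM on both subsets. Choose a subsaturating dose, starting near 30 nM for conjugates.
2. Add competitors 15 minutes beforehand: 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Include combinations, because one route can conceal another.
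3. If peptide competition reduces staining, switch to a longer peptide or, preferably, genetically fused ovalbumin.
4. Repeat the competition before and after attaching CpG, which can bring off-target binding back.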